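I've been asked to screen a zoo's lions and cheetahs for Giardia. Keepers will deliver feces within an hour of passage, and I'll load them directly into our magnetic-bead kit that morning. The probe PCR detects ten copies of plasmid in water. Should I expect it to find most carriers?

Decay in storage is the obvious worry, but these samples won't be stored. What bothers me is a detection limit borrowed from a clean liquid. Other constituents of a real specimen can stifle detection, much as negatively charged detergents in seawater extracts hide positively charged ones from a dye. If fecal material does that to my polymerase, light shedders will look uninfected.

Domestic cat feces put directly through bead extraction can inhibit nearly every PCR, and a prewash cuts the delay by three to four cycles. For big cats I can only suspect as much. I'll shake 100 mg in 1 mL of 2:1 chloroform:methanol under the hood, spin, and extract the dried solids alongside untreated aliquots. If washing helps, added control DNA should amplify closer to its timing in water. I'll adopt it if that happens and known positives come up no later.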